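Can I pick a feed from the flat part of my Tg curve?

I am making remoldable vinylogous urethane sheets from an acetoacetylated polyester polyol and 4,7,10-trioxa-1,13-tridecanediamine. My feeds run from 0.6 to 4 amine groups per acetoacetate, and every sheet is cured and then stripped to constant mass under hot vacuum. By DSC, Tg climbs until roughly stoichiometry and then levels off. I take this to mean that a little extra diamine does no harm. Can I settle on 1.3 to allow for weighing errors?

Yes, that is a sound reading, provided you keep the same stripping procedure and sheet thickness.

Extra diamine becomes a lasting problem when a molecule attached at one end can curl back onto its own enamine. The resulting aminal ring has n + 3 atoms, where n counts the atoms between the nitrogens. For 1,3-diaminopropane that is a favorable six-membered ring, which appears to survive stripping and occupies a site without crosslinking. Tg then drops at high feed. That mechanism is inferred from limited evidence, but it is a reason to be wary of 1,2- and 1,3-diamines.

Your diamine has thirteen atoms between its nitrogens, so it would need to close a sixteen-membered ring, which is unfavorable. Its pendant amines remain available to attack enamines on other chains, making crosslinks and releasing diamine for the vacuum to remove. Different excess feeds therefore converge on similar networks, which explains your plateau.

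Go ahead with the ordinary qualification:

1. Make a batch at 1.3, strip it to constant mass, and confirm that its Tg lies on the plateau. Note the transition width too.
2. Compare infrared spectra before and after stripping. The starting ketoester bands at 1739 and 1714 cm⁻¹ should give way to enamine bands near 1649 and 1597 cm⁻¹. Your polyester backbone will keep absorbing near 1739, so rely mainly on the enamine pair.
3. Confirm the network by swelling or rubbery modulus, since nitrogen content only reports composition.
4. If you want calorimetric evidence of the exchange needed for remolding, use a fast scanning instrument. Cool at 0.005–0.1 K/s, heat at 50–1000 K/s, and look above the glass transition for another endotherm. Plot ln(β/T²) against 1/T, using heating rate β and event temperature T in kelvin, and multiply the slope by −R to get the activation energy.

You have no reason to change crosslinkers.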